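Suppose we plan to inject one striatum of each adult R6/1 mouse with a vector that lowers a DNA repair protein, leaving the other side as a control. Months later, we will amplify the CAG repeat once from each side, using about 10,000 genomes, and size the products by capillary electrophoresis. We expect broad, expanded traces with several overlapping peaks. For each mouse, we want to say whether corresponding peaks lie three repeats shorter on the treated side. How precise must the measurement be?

The telling detail is that the comparison rests on individual peaks within a broad, expanded trace. In R6/1 striatum, these vary somewhat in position and height between PCRs of the same extract, even with 10,000 genomes, although their regular spacing persists. Each reaction might amplify only a small sample of its templates, or the differences might enter during sizing and fitting.

Write a fitted position as the extract's long-run average plus a reaction error with standard deviation s. The two sides are amplified independently, so their error variances add, and their difference has a standard error of √2 × s. Pairing within a mouse does not cancel this error, and one trace per side cannot reveal it.

To estimate s, run six to eight independent PCRs from one expanded extract at the planned input, sizing and fitting them identically. Note which peaks recur and how much their positions and heights scatter. If they recur and √2 × s is well below three repeats, single reactions with occasional spot checks will serve.

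Otherwise, consider averaging. The mean of n independent measurements has a standard error of s/√n, so reaching a target d requires n = (s/d)². A standard error of one repeat on the difference requires d² = 0.5 on each side. If s were two repeats, that would mean eight PCRs per side.

This algebra assumes that the same peak can be recognized in each reaction, so the gain in practice could be smaller. Try at least three to five PCRs per side, or the calculated number if larger, each with its own run and fit. Match the peaks, report their mean positions and heights with standard deviations and detection counts, and flag any that come and go.

Run the single-extract check first, and if the required replication is unaffordable, compare mean expansion between treated and control sides across the whole group.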